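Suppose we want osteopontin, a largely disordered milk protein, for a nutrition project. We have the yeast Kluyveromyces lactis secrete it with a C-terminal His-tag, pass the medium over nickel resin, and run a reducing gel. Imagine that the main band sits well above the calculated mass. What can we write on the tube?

Write "full length" now, and you could be mislabeling a fragment. With a disordered protein secreted by yeast, O-linked mannose can slow a truncated chain until it runs above the mass calculated for the whole one. Pieces without a tag can also come through nickel purification, even in guanidine. That is reason enough to check our band. Sequence its N-terminus, and blot the reduced eluate for the C-terminal tag beside a similar amount of tagged control. When the band gives only the expected start and carries the tag, write "full length."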